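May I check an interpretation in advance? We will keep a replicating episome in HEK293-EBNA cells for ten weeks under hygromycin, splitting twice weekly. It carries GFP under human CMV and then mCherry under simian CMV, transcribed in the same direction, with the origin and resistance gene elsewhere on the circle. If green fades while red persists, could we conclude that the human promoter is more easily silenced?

Your comparison puts two related sequences in series on a molecule that will be copied many times. In that arrangement, a crossover between them can cut out the intervening stretch, and the remainder carries on as long as it has what it needs to replicate.

GFP occupies that stretch in your episome. The shortened circle would keep its origin, its resistance gene and mCherry, now behind a hybrid promoter. Cells carrying it would be red without being green, just as your silencing hypothesis predicts, so you might report a promoter as switched off when its gene had gone.

These promoters look too different for that, at roughly 61% identity. Yet in an adenoviral vector they can recombine so readily that little of the gene between them survives three passages, probably because small conserved blocks are sufficient. Whether your episome does likewise is unknown, and stability in bacteria wouldn't settle it.

Before claiming silencing, measure GFP and backbone copies by quantitative PCR at week ten, and divide their ratio by that in the input plasmid. Silencing alone should leave a value near one, whereas deletion should lower it. Better still, avoid putting the two homologues together. Build two episomes, each with one CMV promoter driving GFP and the unrelated EF1α promoter driving mCherry, with different polyadenylation signals, and compare those.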